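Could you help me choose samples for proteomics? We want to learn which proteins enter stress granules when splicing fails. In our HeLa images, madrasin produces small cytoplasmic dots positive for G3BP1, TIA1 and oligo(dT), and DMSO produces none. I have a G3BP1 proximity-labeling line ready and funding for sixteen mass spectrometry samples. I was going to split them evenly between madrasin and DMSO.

Hold the samples, because that comparison would probably catalog a different assembly. Your three markers do not establish stress granule identity, and madrasin dots have not been shown to result from failed splicing.

First, compare the dots with arsenite granules. Take line profiles for eIF3b, eIF4B and RPS6, test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), and blot phosphorylated and total eIF2α. Expect missing markers, resistance to both drugs and unchanged phosphorylation. Together, those warrant the name "stress-like granules".

Next, image cells given vehicle or pladienolide B (0.5 μM, 6 and 24 h), each with and without arsenite (0.25 mM, final 30 min). Splicing inhibition suppresses canonical granules, which only stressed cells can reveal. Expect smaller granules early and almost none late, but check the timing yourself, since the evidence comes mostly from one cell line.

Then spend your samples on those four conditions in quadruplicate, at a time when granules still form. You can then ask how G3BP1's neighbors change as assembly weakens.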